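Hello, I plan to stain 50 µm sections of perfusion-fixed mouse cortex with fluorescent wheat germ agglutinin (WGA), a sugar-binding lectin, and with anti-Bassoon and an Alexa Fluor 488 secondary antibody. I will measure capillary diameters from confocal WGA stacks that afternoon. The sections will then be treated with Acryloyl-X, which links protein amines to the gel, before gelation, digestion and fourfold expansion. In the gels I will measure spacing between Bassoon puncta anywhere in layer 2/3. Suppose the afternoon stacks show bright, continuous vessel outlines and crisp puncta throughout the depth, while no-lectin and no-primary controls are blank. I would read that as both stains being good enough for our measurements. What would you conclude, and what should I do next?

Let's see whether anything that happens after those stacks could undo what they show. The lectin is the obvious worry, because sugars are not what Acryloyl-X anchors, and digestion might release the WGA. But WGA is itself a protein with amines, and more importantly, your diameters are already recorded by then. You also measure Bassoon anywhere in layer 2/3, so you need no vessel landmarks in the gel. Losing every bit of WGA would cost you nothing.

Could it use up the anchoring reagent, or block the antibody? Tissue contains around a hundred milligrams of protein per millilitre, and bound lectin should be a tiny addition to that, so it hardly changes the demand for Acryloyl-X. Serious blocking or poor penetration should leave a dim centre, whereas you see crisp puncta throughout. Your blank controls also argue against autofluorescence or stray secondary binding.

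Bassoon is the signal that does have to survive. The antibodies are present before anchoring, so their dye-bearing fragments can be tied into the gel. I know Alexa Fluor 488 as a dye that tolerates gelation and digestion reasonably well, typically keeping around half its signal or more. Fourfold expansion spreads that over 64 times the volume, which sounds alarming, but background is diluted too, and each punctum still holds many fluorophores. Bright staining of an abundant scaffold protein is a good starting point.

Then there is resolution. At roughly one synapse per cubic micrometre, nearest neighbours lie about half a micrometre apart, becoming about two micrometres in the gel, which a confocal separates comfortably. Capillaries around four or five micrometres wide are already well resolved without expansion, although those will be fixed-tissue diameters.

So I would read the result as you do, with good confidence that both stains suit their jobs. Measure the capillaries that afternoon, then carry on with anchoring, gelation, digestion and expansion as planned, converting Bassoon spacings with the gel's measured expansion factor as usual.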